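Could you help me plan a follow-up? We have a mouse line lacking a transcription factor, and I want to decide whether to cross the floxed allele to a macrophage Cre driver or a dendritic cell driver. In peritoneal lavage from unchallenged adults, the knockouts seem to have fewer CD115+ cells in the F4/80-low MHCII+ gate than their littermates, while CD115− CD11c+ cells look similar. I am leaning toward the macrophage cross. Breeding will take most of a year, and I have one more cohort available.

Use that cohort to establish which lineage is reduced. Your CD115+ gate contains a CD11c+ subset made up of both monocyte-derived macrophages and apparent conventional dendritic cells (cDCs). Losing those cDCs would look just like a macrophage defect. Intracellular RELMα distinguishes the two, whereas CD64 fails and CD206 gives only partial separation.

1. Process both genotypes together, chilled so that CD115 is retained. Include a viability dye, CD45, a CD3/CD19/Ly6G/Siglec-F dump, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115.
2. Add anti-RELMα after fixation and permeabilization. Define positivity with a fluorescence-minus-one sample handled the same way.
3. Select live, single, CD45+ dump-negative cells. Exclude F4/80-high macrophages and Ly6C+ MHCII− monocytes, and divide the F4/80-low MHCII+ cells by CD115 and CD11c.
4. Assign every CD115+ CD11c− cell to macrophages and every CD115− CD11c+ cell to cDCs, whatever its CD11b level. Record the double-negative remainder.
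5. For each animal, multiply the double-positive count D by its own RELMα+ fraction p. Macrophages gain pD and cDCs gain (1 − p)D. Never apply the littermates' fraction to the knockouts, because a change in that fraction may be your phenotype.
6. In both genotypes, look for RELMα in CD115+ CD11c− cells and its near absence from monocytes and CD115− cDCs. Regard Ly6C+ RELMα− double positives as likely monocyte-derived.
7. Compare the corrected absolute counts. If RELMα is poorly resolved, allocate D entirely to either lineage and see whether your conclusion survives both extremes.

Let the affected lineage guide the cross, with one reservation. This assignment comes from small chimera experiments at steady state and holds only at population level. Your deletion could also alter RELMα expression or cause inflammation, so confirm the split in your line, ideally by CCR2 or Flt3L dependence, before committing to the breeding.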